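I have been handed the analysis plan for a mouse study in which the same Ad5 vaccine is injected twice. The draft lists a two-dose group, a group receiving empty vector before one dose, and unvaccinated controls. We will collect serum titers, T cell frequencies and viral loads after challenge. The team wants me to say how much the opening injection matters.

Each measurement will reflect two things the mouse remembers from its first injection: the antigen and the adenovirus carrying it. Memory of the carrier usually cuts antibody and CD8 responses to the next encoded antigen, sometimes to nothing. If I treat the empty-vector mice as ordinary single-dose mice, I will count their handicap as a benefit of priming.

So my first request is a matched buffer-then-vaccine arm. My headline estimate will be the two-dose mean log titer minus that arm's. Empty-first minus buffer-first will give me the carrier's effect, and the remainder belongs to the antigen. I also need anti-vector titers and each assay's detection limit.

Could I just assume suppression and adjust? No, because different labs get different answers. Antibodies can even go up with fiber-displayed epitopes, or with Friend virus antigens, where the evidence is slim and nobody knows why. I will check our own carrier effect three times, for antibodies, T cells and viral load, each with a confidence interval and a two-sided test.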